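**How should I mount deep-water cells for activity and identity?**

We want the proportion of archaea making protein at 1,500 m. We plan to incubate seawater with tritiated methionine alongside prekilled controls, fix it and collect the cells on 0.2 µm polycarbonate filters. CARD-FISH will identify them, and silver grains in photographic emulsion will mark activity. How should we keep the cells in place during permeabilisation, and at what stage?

**Best answer**

People usually worry about label sticking to dead cells, but your prekilled controls will measure that.

The customary answer involves a gel, and porous solids can hold on to detection reagents, obscuring weak signals. That matters in the similar-looking BONCAT assay, where embedding before the fluorescent click reaction roughly doubles background, possibly because agarose keeps dye. Faint cells are then scored as inactive.

For that to happen, free click dye must meet the gel, and activity must be judged by fluorescence. Your activity signal is silver grains, produced by tracer taken up before the cells ever reach a filter.

So embed first, as usual. Coat the filters with 0.1% low-melting agarose, dry, permeabilise and hybridise. Then continue with your normal autoradiography, scoring probe-positive cells with grains against the killed controls.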